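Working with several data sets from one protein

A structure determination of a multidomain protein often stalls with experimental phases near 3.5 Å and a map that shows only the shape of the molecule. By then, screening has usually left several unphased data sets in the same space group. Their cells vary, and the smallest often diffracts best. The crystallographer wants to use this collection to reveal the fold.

Rank the sets by cell difference from the phased crystal, and begin cross-crystal averaging with a close one, even if its resolution and Rmerge are worse. A difference of 1–2% can suffice, whereas an identical cell adds little. Edges shortened by around 6% can signal domain movements that defeat a single averaging operator. Once the map improves, extract each domain's density and locate it separately in the high-resolution crystal by molecular replacement. These percentages are rough guides with little evidence behind them, so judge success by new secondary structure.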